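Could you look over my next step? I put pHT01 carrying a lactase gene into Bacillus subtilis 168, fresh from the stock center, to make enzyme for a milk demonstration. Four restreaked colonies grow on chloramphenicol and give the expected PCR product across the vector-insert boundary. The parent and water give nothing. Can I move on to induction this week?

Yes, go ahead. Evidence like yours falls short when the chromosome already holds vector DNA, as in WB800 and WB800N. Their integrated pBR322 derivative gives backbone bands by itself and lets shuttle vectors recombine in, leaving resistant clones without free plasmid. You used 168, which does not carry that element, so selection and your controlled PCR are adequate confirmation.

Freeze two or three positive clones, grow them with chloramphenicol, and induce with IPTG. Then compare their lactase activity with that of an empty-vector culture.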